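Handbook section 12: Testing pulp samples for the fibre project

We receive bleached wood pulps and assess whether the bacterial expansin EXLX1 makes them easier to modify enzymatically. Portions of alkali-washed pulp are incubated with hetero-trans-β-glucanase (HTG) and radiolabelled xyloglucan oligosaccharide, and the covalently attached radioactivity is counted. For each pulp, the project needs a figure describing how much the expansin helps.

1. **Prepare mixtures at final pH 4.5, 5.5, 6 and 6.8.** Using only HTG's preferred pH of 5.5 would hide the expansin's contribution. Help is normally greatest at 4.5 and modest at the upper two values. This unexplained pattern has little evidence behind it, so check it on pulp.
2. **Give every tube 0.33 mg/ml bovine serum albumin.** Otherwise, expansin might raise counts merely by keeping HTG from sticking to fibres.
3. **Run triplicates with 0 and 20 µg/ml expansin, plus inactive-HTG blanks, at each pH.** Baseline grafting changes with pH, so each needs its own controls.
4. **Incubate for 24 hours at 22°C, add formic acid, complete the alkali and water washes, and count.** Washing removes adsorbed label. Wear a face shield around hot alkali.
5. **Divide blank-corrected counts with expansin by those without.** Report pulps at the pH giving the best reproducible ratio well above background, because high counts alone do not show stimulation.
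6. **Repeat positives with extra albumin.** Real stimulation survives even a thousandfold excess.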